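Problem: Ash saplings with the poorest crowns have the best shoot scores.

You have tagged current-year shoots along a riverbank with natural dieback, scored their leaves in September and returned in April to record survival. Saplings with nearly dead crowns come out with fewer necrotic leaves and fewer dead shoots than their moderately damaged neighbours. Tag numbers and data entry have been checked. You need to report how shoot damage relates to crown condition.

Very vigorous ash shoots can escape much of a season's damage even on a susceptible tree. They are typically collar sprouts, often the easiest living growth to tag once the crown has died. Averaging them with branch shoots therefore flatters the sickest saplings most.

To diagnose this, graph necrosis and mortality against leaves per shoot for each plot and year, marking shoot origin. Look for lightly damaged shoots above roughly 20 leaves, concentrated on poor crowns. The pattern rests on few field observations and its cause is unknown, so let your graph confirm the threshold.

To fix it, put those shoots in their own class and repeat the crown comparison on ordinary shoots, allowing for tree and plot. Show the all-shoot version as a sensitivity check. For ordinary shoots, expect similar necrosis on diseased and healthy-looking trees, but around four times the odds of death on the diseased ones.

To prevent a recurrence, tag the terminals of two reachable branches per sapling. Replace dead shoots with branch shoots, and dead saplings with symptomatic ones.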